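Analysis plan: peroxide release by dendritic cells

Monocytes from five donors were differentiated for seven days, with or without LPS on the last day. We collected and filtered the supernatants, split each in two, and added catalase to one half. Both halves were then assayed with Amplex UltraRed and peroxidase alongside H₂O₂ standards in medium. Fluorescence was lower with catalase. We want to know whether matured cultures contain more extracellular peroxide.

When living monocytes differentiate for days with catalase, their intracellular oxidant signal can rise, apparently through increased production. Interpreting their phenotype then requires measuring both compartments and testing antioxidant reversal. Here, catalase touched only filtered supernatant, so no cells could adapt to it.

We will therefore read the lost fluorescence as H₂O₂ removed. We will subtract each catalase reading from its untreated partner, convert the difference to concentration using the standard curve's slope, and compare matured with immature cultures within donors, reporting the mean paired difference and its confidence interval.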